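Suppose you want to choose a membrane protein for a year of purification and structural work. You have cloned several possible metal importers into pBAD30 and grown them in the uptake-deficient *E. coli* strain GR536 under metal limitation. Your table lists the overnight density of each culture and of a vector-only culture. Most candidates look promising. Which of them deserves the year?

The usual approach is to divide each density by the vector-only value and pursue the large ratios, but a damaged control inflates every ratio. You might spend your year on a protein that never rescued anything. GR536 contains a ϕ80 prophage, and empty pBAD30 encourages it to lyse the cells. Merely interrupting the cloning site lessens that damage.

So begin with the comparison that matters most. Put your candidates and the empty vector beside cells with no plasmid and cells carrying an irrelevant insert or a deleted cloning site. Include inactive candidates where you can. If the empty vector is the only loser, your shortlist is probably an illusion.

Next, watch the cultures start. Take a reading roughly every six minutes and use a linear scale. You are looking for a stall or fall below an OD600 of about 0.25, which overnight regrowth can erase. Do this with plentiful metal too. If the cells still lyse, hunger is an unlikely explanation.

Then look for the phage. Centrifuge samples from around the stall, dilute the supernatant in tenfold steps, and spot it on sensitive cells in soft agar. Multiply plaques by the fold dilution and divide by the millilitres spotted to get plaque-forming units per millilitre. Failure to plaque on a matched Δ*fhuA* strain supports ϕ80, and genome sequencing can confirm it. Count living cells alongside, because a culture can release abundant phage and still grow almost normally.

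Can you adjust your table using those titres? You cannot, so repair the experiment. Excise the FRT-flanked resistance cassettes with FLP, which reduces lysis, and choose an inactive-insert or cloning-site-deleted reference. Verify that it grows like plasmid-free cells with no early crash. That check matters because the prophage remains, the mechanism is unknown, and the evidence comes from this one pairing.

Now shortlist the candidates that beat the validated reference specifically when metal is scarce, and measure their uptake before committing your year.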